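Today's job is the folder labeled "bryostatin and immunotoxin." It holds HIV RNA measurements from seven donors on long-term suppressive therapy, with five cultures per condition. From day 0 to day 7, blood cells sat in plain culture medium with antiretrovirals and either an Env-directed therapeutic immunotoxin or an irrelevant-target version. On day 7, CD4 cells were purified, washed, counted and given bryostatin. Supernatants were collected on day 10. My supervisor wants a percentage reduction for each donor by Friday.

The bryostatin went in on day 7, after the immunotoxin had been washed away. That makes it the readout stimulus, and these cultures were stimulated only once.

The timing matters because bryostatin is a PKC agonist. Given during the first week, such a compound can by itself lower the RNA released on a second stimulation, which may conceal a killing agent's effect in some donors. In that design I would need vehicle and agonist-only pretreatments from each donor to interpret a null result. With no stimulating pretreatment here, that concern does not apply, and I can compare the two existing arms directly.

First, I will verify that both proteins were used at the same concentration and that each readout well received the same number of viable CD4 cells.

Second, I will look at how far the control RNA lies above the quantification limit. A donor with barely measurable RNA cannot show much of a fall, and I will say so beside that donor's result.

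Third, I will calculate 100 × (1 − T/C) for each donor, with T as the median of the five Env-directed cultures and C as the median of the five controls.

Fourth, I will run a rank-sum test on each donor's cultures and plot the individual values so that the scatter is visible.

Finally, I will put all seven donors in one table, with the median reduction and its range underneath. There is no need for extra cultures or subgroups.

Friday's summary will describe the change in bryostatin-inducible HIV RNA. Lower RNA would not prove cell death, and proviruses that stayed silent until day 7 could obscure the removal of cells that expressed Env earlier.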